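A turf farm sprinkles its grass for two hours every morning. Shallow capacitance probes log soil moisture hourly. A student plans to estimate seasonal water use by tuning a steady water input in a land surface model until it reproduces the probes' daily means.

**Does daily averaging make the watering hours irrelevant?**

No. Pulses can raise the modeled mean itself above that from equal, steady watering, so the student should simulate the two-hour bursts.

**How wrong could the steady fit be?**

It could be about 50% high while correlating beautifully, because 0.01 cm³/cm³ can move inferred irrigation by 20% or more.

**Results elsewhere are mixed, so how can the student check?**

Simulate both schedules with equal water. Divide their mean moisture difference by the moisture gained per extra millimeter applied. This approximates the error in millimeters.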